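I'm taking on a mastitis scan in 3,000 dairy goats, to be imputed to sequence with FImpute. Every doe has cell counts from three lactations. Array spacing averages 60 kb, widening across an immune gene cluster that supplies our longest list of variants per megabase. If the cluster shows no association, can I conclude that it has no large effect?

Noisy phenotypes would be the first objection, but three lactations per doe should expose a large effect. What bothers me is having the fewest observations where there is most to infer. Alternatives that agree at every observed point can't be separated, so the gaps get filled with guesses.

Here, distinct immune haplotypes may look identical on the array. Miscalled genotypes would weaken an association, and I'd dismiss a real locus. Variant-dense, marker-sparse regions, probably duplicated, misassembled or highly polymorphic, can even abort whole chromosomes in FImpute in sheep and cattle. In goats that is only my suspicion, and sheep coordinates won't transfer.

I'll first count variants and markers per megabase and compare them with chromosome medians. If a chromosome fails, I'll remove its worst flagged block, rerun, and record that interval as untested. Otherwise the blocks stay, flagged. Then I'll cross-validate five-fold, masking sequenced goats to array density and withholding them from the reference. If the cluster's correlation is under about 0.7, I won't trust a negative.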